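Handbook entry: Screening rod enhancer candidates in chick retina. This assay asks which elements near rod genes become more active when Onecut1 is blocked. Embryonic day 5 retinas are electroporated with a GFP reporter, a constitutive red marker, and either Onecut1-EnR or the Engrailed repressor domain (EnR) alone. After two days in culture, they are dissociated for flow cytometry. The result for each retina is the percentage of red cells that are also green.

These percentages arise from an enhancer's own response combined with any general effect of the fusion. Onecut1-EnR can lift even unrelated enhancers about two- to fourfold over EnR, possibly through nonspecific activation or increased differentiation. A significant rise alone therefore overcalls hits.

1. Include a reference from an unrelated retinal cell type, such as a bipolar enhancer, in the same backbone. This is the essential control because it measures the general rise. Use several if available, confirm countable signal at harvest, and reject any whose activity or cell type Onecut1 specifically controls.
2. Include an enhancerless reporter. It measures leakiness, but is too close to zero to replace the reference.
3. Include the rhodopsin promoter and a Onecut1-dependent Thrb enhancer. The first should rise and the second fall, showing that blockade worked.
4. Pair every reporter with each effector and the red marker. Use about four retinas per condition in each of two independent experiments, because fold changes vary between runs.
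5. Calculate F = mean percentage with Onecut1-EnR / mean percentage with EnR. Inspect the raw values, since high baselines cap F and tiny ones destabilize it.
6. Calculate S = F(candidate) / F(reference) to discount the general rise. Require a significant candidate increase and S clearly above 1 in both experiments. For a formal test, fit a reporter-by-effector interaction on log percentages and require the multiplicity-adjusted interval for S to lie above 1.
7. Record increases resembling the reference as indistinguishable from background, regardless of p-value. Small real responses may be among them.
8. Check hits for overlap with a rod reporter in another color. This confirms cell type only, since enhancers shared by rods and cones overlap too.

The two- to fourfold range has narrow support, and some enhancers do not rise at all, so measure the reference every time. Passing these tests does not establish direct regulation.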